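A test that recognises one version of something may report other versions as nothing at all. Chemists, for example, detect the sugar galactose at the tips of chains by seeing whether an enzyme removes it. In zebrafish eggs, galactose can sit on another galactose, an arrangement that defeats a commonly used enzyme. Ordinary controls work perfectly, and the sugar goes uncounted.

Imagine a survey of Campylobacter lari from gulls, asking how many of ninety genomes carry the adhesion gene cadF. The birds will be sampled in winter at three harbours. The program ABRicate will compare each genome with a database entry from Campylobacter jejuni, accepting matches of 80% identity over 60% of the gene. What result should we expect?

Once again, one version is being used to find another, and anything too different will register as missing. The search is the enzyme, the C. jejuni gene its familiar substrate, and the gull bacteria's gene possibly the awkward arrangement. We should suspect an undercount that could be mistaken for gene loss, although analogy cannot say whether it will happen here.

It can be drastic elsewhere. With the VFDB database and those thresholds, ABRicate can miss the gene ail in every Yersinia enterocolitica carrier, probably through divergence, while finding other virulence genes and ail in the related Y. pseudotuberculosis. For either organism, first search a known carrier of the very species being surveyed, with identical settings. Then, before calling the gene absent, annotate the genomes and compare candidates with that species' own version.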